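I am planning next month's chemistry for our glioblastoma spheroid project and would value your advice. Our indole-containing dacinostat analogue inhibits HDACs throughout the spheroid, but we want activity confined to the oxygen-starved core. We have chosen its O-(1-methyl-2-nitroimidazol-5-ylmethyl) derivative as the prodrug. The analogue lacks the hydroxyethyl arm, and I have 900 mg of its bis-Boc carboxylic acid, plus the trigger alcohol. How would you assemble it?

Most chemists would first make the trigger's hydroxylamine through N-hydroxyphthalimide and couple it to the acid. Unfortunately, this particular alkoxyamine decomposes, and using it cold or fresh may not help. Install the trigger by alkylation, which favors oxygen once the other nitrogens are protected.

1. Prepare the hydroxamic acid in dry THF at room temperature with carbonyldiimidazole (1.5 equivalents, one hour), followed by hydroxylamine hydrochloride (2 equivalents, 18 hours).
2. Make the trigger chloride from your alcohol, treating it as a potent alkylator.
3. On a trial portion, deprotonate the hydroxamic acid with sodium hydride in dry DMF (−5 °C, 20 minutes), then add the chloride. Begin with 1.0–1.1 equivalents of each. Allow 18 hours at room temperature and anticipate 70–85%. This base and solvent can run away, so keep batches small and unheated.
4. Strip the Boc groups with TFA and triisopropylsilane in dichloromethane for an hour, and purify by reversed-phase HPLC.

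Before dosing spheroids, establish the oxygen linkage by carbon NMR and exclude free drug by HPLC.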